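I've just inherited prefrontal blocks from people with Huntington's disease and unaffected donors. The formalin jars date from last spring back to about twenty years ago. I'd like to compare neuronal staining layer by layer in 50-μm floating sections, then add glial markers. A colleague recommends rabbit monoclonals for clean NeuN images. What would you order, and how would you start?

I would order Abcam ab104224, a mouse monoclonal, and dilute it 1:5,000. What counts is whether an antibody works after such long fixation, and this one can. The rabbit monoclonal ab177487 should handle last spring's tissue but could leave anything five years or older looking neuron-free.

Not every lab sees the same behavior, so verify labeling across the layers using your first and last jars. Next, pair each patient with a control of similar jar age. Otherwise, formalin's tendency to lower NeuN, Iba1 and Nissl, and sometimes raise GFAP, could pass for pathology.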